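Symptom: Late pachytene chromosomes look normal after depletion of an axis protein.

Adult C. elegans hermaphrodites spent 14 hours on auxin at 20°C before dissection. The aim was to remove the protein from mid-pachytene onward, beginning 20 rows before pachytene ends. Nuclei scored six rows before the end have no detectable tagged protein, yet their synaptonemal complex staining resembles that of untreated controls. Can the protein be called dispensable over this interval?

Repeat the treatment for about 21 hours plus the depletion lag before deciding. Fourteen hours would suffice at one row per hour, but that figure averages movement from meiotic entry onward and conceals a later slowdown. The scored nuclei were only about 15 rows from the end when auxin arrived, so they had the protein for most of mid-pachytene.

1. Find the end of pachytene, where rows narrow to two nuclei. Count backward to your starting and scoring positions.

2. Assign a speed to each part of the path. Use 1.2 rows per hour from the transition zone through early pachytene, 0.79 between rows 20 and 12, and 0.57 within the last 12.

3. Sum rows divided by speed. Here, 8/0.79 + 6/0.57 is nearly 21 hours, about 1.5 times the original exposure. Add the time your protein takes to disappear.

4. Count pachytene rows in age-matched gonads at treatment onset and at dissection. The region lengthens from about 20 rows at L4 to over 60 two days later, so report fractional positions against both counts.

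5. Verify the speed if possible. In worms expressing Dendra2-tagged H2B, photoconvert about three rows at the starting position with 405 nm light. Recover the animals under your treatment conditions, image about 10 hours later, and divide the movement of the band's center by the elapsed time. Use at least five gonads per region, with biological replicates. Measure this path in segments, since the red signal is only assured for 10–12 hours. EdU labeling spreads too widely by late pachytene to substitute well.

6. If you cannot calibrate, bracket the estimate with exposures of 18, 21 and 24 hours, each plus the lag.

The speeds come from small samples of one hermaphrodite background without auxin, and the final few rows are extrapolated. Remeasure for males, older or sperm-depleted animals, other temperatures, or depletions that affect meiotic progression or ovulation.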